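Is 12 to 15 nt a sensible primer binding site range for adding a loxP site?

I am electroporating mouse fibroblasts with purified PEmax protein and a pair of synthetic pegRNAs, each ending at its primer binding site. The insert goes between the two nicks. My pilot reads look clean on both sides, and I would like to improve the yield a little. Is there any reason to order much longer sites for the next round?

Your reads come from nicked DNA annealing to each pegRNA's binding site and being extended by PEmax's M-MLV reverse transcriptase. Sites of around 30 nt become useful for accuracy with LINE-1 ORF2p, which seems to start first strands on its template's poly(A) tail. You have a different enzyme and untailed RNAs, so that route to errors is absent.

Go ahead with your range. Test a few lengths in replicate, divide exact loxP insertions by all quality-passing reads, and keep the most productive pair whose indel rate stays low.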